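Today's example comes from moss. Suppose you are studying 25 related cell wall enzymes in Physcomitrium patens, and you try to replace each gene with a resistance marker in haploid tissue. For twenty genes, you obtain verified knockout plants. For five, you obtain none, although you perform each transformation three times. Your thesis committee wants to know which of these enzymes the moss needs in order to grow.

An empty result arises in two ways. Either the gene was replaced and the cells could not grow, or the replacement never happened because the construct or locus was troublesome. Your plates look the same in both cases. Transforming again deals with chance, but you bring the same construct to the same locus every time.

So how tempted should you be to say "likely essential"? Call the essential fraction of the family p, and the failure rate among dispensable genes f. If essential genes always fail, the probability that a failed gene is essential is p / [p + (1 − p)f]. Assume, for illustration, that f is 0.2. When half the genes are essential, the answer exceeds 80%. When one in twenty is, as might happen among enzymes that cover for each other, it is about 20%. Most of your calls would be wrong.

Here is what you do. First, estimate f from moss targets known to be dispensable, and multiply it by the number screened. At our assumed rate, you expect five technical failures, which is all you have.

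Second, and most importantly, label all five "Undetermined (no knockouts recovered)".

Third, look for verified knockouts in earlier work. List predictions and knockdown phenotypes separately, since either can disagree with a true deletion.

Fourth, remove the remaining genes conditionally, perhaps with an inducible recombinase. Confirm excision by PCR, check protein loss where you can, and compare growth with mock-treated tissue over several divisions.

Fifth, write "Essential" only when verified inactivation stops proliferation, preferably in independent lines. A verified mutant that keeps growing makes the gene dispensable in culture. State that evidence and report any slowing separately.

Finally, leave untested genes out of the essential count. Remember that your labels cover this tissue on this medium. A dispensable enzyme may still matter in spore formation, or once its relatives are gone.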